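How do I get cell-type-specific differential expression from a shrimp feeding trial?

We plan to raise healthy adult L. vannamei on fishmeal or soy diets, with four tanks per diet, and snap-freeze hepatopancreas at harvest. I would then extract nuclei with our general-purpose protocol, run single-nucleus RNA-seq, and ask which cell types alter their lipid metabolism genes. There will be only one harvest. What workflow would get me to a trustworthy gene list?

Sum counts by cell type within each tank and compare diets with tanks as replicates. Before any of that, though, check whether your general-purpose extraction contains Tween-20. People's experience at the bench is that it leaves this frozen tissue's nuclei too degraded to use, and no analysis will rescue that. Enzymes or rough handling might be to blame, but detergent-free mincing does give intact-looking nuclei, so make it your default.

Put 10–50 mg straight from dry ice into 1 mL of cold salt buffer with BSA. Mince for one minute, pipette for another (P1000, then P200), and filter at 40 and then 20 µm. Wash with RNase inhibitor present, spin at 500 g for five minutes at 4°C, and resuspend for a trypan blue check.

With a single harvest, rehearse on two or three spare frozen shrimp, splitting each between no detergent and 0.03% Tween-20. Use Tween only if it recovers at least as many intact nuclei per milligram. Nice nuclei can still sequence badly, and usable ones may show just a few hundred genes each. Bank extra tissue from every tank, and go ahead once an RNA check and a small run show that you can detect your lipid genes.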